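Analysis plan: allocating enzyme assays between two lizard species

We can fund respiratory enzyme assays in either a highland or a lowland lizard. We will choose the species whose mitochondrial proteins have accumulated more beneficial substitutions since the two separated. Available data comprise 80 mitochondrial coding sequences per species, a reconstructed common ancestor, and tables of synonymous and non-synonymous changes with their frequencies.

The ranking could reflect harmful mutations fixed by sweeps in these non-recombining genomes. A 15–75% polymorphism window misses their high-frequency signal and credits them to adaptation.

For each species, we will calculate a = kA − kS × PA/(PS + 1), with k denoting substitutions, P polymorphisms, A non-synonymous and S synonymous. Where rare variants are clearly more often non-synonymous than intermediate ones, and the 15–75% estimate is positive, we will include all unfixed variants from 15% upward. Dominant clonal interference warrants 15–75%, while dominant background selection undermines both windows. Funding will remain provisional if window choice reverses the ranking.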